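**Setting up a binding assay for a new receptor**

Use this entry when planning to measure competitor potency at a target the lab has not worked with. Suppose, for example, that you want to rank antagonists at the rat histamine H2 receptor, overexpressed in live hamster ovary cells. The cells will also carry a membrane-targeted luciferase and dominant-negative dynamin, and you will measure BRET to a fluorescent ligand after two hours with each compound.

Choose the incubation temperature by comparison before ranking anything. In HEK 293T cells overexpressing β2-adrenergic receptors, low concentrations of the inverse agonist ICI118,551 raise the bystander signal from fluorescent propranolol after two hours at room temperature, and ice restores normal competition. Several other receptors, including AT1 and α1A, work at room temperature with the ligands tried. Whether your receptor and cells show the rise is unsettled, so assume neither outcome.

1. **Prepare two matching white 96-well plates.** As a starting recipe, transfect 80,000 suspended cells per well with 0.2 μg receptor, 0.01 μg membrane-targeted Gaussia luciferase and 0.05 μg dynamin2A-K44A DNA. The dynamin blocks internalization, but the β2 rise occurs despite it, so it cannot replace this comparison.
2. **Wash into modified Krebs–Ringer medium, pH 7.4, the next day.** This puts both plates in the same defined buffer.
3. **Add tracer and identical competitor series.** Choose a tracer concentration suited to your receptor. Extend each series well below its expected IC50, because the low end is where a rise would appear.
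4. **Include tracer-only and tracer-free wells on both plates.** Each temperature needs its own reference levels.
5. **Incubate one plate on ice and one at room temperature for two hours.** Temperature should be the only difference.
6. **Add 5 μM native coelenterazine and read at 27 °C.** Filters of 480/20 and 530/20 nm suit this luciferase with a green tracer.
7. **Plot the change in 530/480 ratio as a percentage of the tracer-only change.** Look before fitting, because simple competition cannot exceed 100%.
8. **Fix one temperature for the whole ranking.** Cold alters affinity and binding rates, so warm and cold IC50 values should not be mixed. Room temperature is usable when the warm curves simply descend. If only the warm plate rises above its tracer-only signal, incubate all compounds on ice and rank them from one-site fits to those data.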